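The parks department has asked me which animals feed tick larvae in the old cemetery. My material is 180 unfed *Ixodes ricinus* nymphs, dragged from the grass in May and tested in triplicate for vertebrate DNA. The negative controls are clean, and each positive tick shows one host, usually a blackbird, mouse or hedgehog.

Could these signals come from an earlier meal? In questing adults they could, because larval host DNA can survive two molts, leaving even a lone detection ambiguous. Laboratories disagree on how often that happens, so anyone using adults should check with ticks reared on known bloods.

My ticks are questing nymphs, however, and have fed only as larvae. There is no earlier meal to confuse with that one. I will assign each detection to the larval host, divide each host's detections by the total, and report shares of detected larval meals.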